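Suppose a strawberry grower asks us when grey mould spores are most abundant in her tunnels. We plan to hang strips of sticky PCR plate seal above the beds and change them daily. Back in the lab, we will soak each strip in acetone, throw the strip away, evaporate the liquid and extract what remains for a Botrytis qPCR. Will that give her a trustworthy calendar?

It might give her a calendar of false zeros. Extracting the residue from an acetone or ethanol soak can lose the whole qPCR signal. Nobody knows why. Perhaps solvent and glue upset purification, or perhaps the spores stay on the film or tube wall.

So put the strip itself, loosely folded, into the bead tube with lysis solution, beat it and finish the kit protocol. That can recover about as much DNA as spores with no film at all. The evidence is limited, and comes from Aspergillus and Talaromyces on Microseal 'B' with PowerSoil Pro. For Botrytis on our seal, the loss is a risk and the remedy needs checking. Some adhesives do badly when beaten, and coming out intact proves nothing.

Here is the check. Dry about 10,000 spores onto each of three strips, and extract them beside three film-free portions and a blank strip. Add known DNA to an aliquot of each extract. If it amplifies late, dilute or clean the extract and retest. Hang the traps once recovery is within about twofold of the film-free spores, including at the load you expect in the tunnels.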